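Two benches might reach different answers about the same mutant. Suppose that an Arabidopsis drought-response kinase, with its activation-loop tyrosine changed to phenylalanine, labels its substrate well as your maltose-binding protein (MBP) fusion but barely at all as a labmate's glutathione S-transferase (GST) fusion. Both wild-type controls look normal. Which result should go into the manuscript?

Treat the mutant as impaired for now. It is tempting to trust the positive result, but SnRK2.6 Y182F shows this pattern and does not rescue plants lacking that kinase. Swapping radiolabelled ATP for ATPγS only reproduces its split.

To diagnose the problem, remove the differences between benches, since the tag may not be responsible. Resequence the constructs. Assay wild type, mutant and kinase-dead protein under both tags at equal molarity, sample several early times, and load one gel. Repeat with freshly purified proteins.

Using linear rates, subtract the matching kinase-dead background and express the mutant as a fraction of its own wild type. Score autophosphorylation separately from substrate labelling. If the gap falls within preparation variation, report the shared fraction. If it persists, report both as construct-dependent and try cutting off the tags, which may still leave folding differences.

Name the tags in the manuscript, and omit any claim of dispensability until the mutant, under its native promoter, rescues null plants at protein levels comparable to a wild-type rescue.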